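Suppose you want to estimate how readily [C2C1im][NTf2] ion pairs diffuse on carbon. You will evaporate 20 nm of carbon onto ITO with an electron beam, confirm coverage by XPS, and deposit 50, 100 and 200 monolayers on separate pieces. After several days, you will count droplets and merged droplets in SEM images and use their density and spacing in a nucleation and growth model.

**Why might the counts not describe carbon?**

The coating can open after dosing, despite good initial XPS. At 200 monolayers, this liquid leaves ITO uncovered. That is a qualitative SEM observation whose mechanism remains unsettled. Counting droplets in those regions would mix two surfaces into one diffusion estimate.

**How do you check the samples?**

Image gaps and edges on the highest-dose piece at high magnification. Compare it with dosed bare ITO and a coated piece handled identically without liquid. Look for ITO texture and small droplets within gaps. Since looks alone cannot identify ITO, confirm with AFM step heights or a rise in indium XPS signal, remembering that liquid can hide indium.

**Which data belong in the model?**

If both coated pieces have openings, repair the coating procedure or handling first. If only the dosed piece has them, step down and inspect again. For this liquid, 100 monolayers is a workable place to start. Fit only doses that leave the carbon intact, exclude edges and damaged areas, and match doses whenever you compare samples.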